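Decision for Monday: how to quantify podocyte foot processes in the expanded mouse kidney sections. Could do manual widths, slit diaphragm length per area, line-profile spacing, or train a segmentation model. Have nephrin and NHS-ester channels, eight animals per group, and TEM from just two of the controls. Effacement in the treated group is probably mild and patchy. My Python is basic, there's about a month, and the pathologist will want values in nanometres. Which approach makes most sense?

I'd use slit diaphragm length per area, measured on nephrin. It samples many foot processes at once, so it suits mild effacement, and Fiji can do it without Python. It also gives you nanometres, because area divided by slit length approximates mean foot process width. For example, 4 µm of slit per µm² corresponds to 250 nm.

Take stacks with a water objective at roughly 100 nm pixels and 300 nm steps. Aim for 15 to 20 glomeruli per animal, sampled systematically across the cortex, with three to five regions each. Choose capillary surfaces lying face-on using the NHS-ester channel, blinded, so you don't favour pretty nephrin patterns. Project just the slices containing that surface, outline it, and run Ridge Detection with fixed settings. Check the overlays, since faint staining breaks the lines and mimics effacement. If that happens often, trace by hand.

Measure each gel's expansion factor, ideally from the same glomerular landmarks before and after, and divide your widths by it. Fine structures can expand by a different factor from their surroundings, so the absolute nanometres are less certain than the comparison between groups. Process both groups together in each batch. Compare one mean per animal, giving eight per group, and also report each animal's fraction of regions below a preset cutoff, such as the controls' fifth percentile for slit density. That catches patches the mean hides.

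Add blinded manual widths on a subset to give the pathologist a familiar cross-check, and make those the main measure if face-on views prove scarce. Line profiles work best on regular arrays, which effacement disrupts, and training a model only pays off for a much larger study. Your two TEM controls can show that the scale is plausible, but cannot validate the treatment effect. Expect an offset from shrinkage and oblique sectioning.

Spend the first week fixing the settings on two animals per group, the next two imaging, and the last analysing. On Monday, get the pathologist to agree to "estimated mean foot process width, corrected for expansion" as the reported value.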